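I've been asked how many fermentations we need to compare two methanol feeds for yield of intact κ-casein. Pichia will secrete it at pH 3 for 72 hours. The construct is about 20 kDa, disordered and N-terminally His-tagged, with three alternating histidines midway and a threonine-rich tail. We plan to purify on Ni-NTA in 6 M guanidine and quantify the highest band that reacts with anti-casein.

Before estimating variance, I notice that "intact" is defined by a position on one axis. Unlike things can coincide there, and the expected one gets all the credit. In mass spectra of dissolved organic matter, a tidy peak assigned to a sulfur compound can also contain phosphorus or halogen ions of almost equal mass.

My axis is mobility, which proteases increase and sugars reduce. If the top band is a sugar-laden fragment, I'll overstate yield, and might even choose the feed that causes more cleavage. Replicates would only make that error more precise.

In Pichia, O-mannosylation can more than cancel the effect of cutting κ-casein, so a fragment can run at about twice the whole protein's calculated mass. Nickel capture is no guarantee either, because tagless pieces copurify even in guanidine, probably through those native histidines.

I'll therefore book one pilot per feed. I'll compare anti-His and anti-casein blots, search a stained gel for small pieces, and send every major band, including the highest, for Edman sequencing. A C-terminally tagged version will test the other end. Only when a band has evidence for both ends will I use its variability to set the number of runs.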